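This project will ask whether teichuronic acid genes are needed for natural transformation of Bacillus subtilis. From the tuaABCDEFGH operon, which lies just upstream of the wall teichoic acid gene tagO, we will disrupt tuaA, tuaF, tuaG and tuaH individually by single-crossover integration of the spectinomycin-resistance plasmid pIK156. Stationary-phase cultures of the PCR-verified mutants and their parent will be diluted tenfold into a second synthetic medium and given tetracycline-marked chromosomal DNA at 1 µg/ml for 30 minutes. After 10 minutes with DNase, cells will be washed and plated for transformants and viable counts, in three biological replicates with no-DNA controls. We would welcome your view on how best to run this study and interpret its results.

Your mutants differ from their parent by a whole integrated plasmid, so I would first consider its effect on tagO. Reduced wall teichoic acid could plausibly impair transformation and be blamed on tuaH. However, tagO has its own promoter and is expressed when the tua operon is largely silent. An insertion using an internal tuaH fragment leaves that promoter intact, and substantial TagO depletion should cause slow growth and rounded cells. This explanation is therefore unlikely if the mutant grows as normal rods.

Polarity within the operon matters more, because insertions in tuaA, tuaF or tuaG can reduce downstream tua expression. This limits which gene you can blame, although it would still implicate the operon. In strain 168, tuaA is already frameshifted, so that insertion mainly tests polarity.

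Dividing by viable counts corrects for cell number, but not for competence timing. A modest growth delay could shift the frequency a few-fold in a 30-minute exposure, so match cultures by time since entering stationary phase.

I would run the study essentially as planned. Select the starter colonies on spectinomycin, then grow all strains without it, since excision should be rare over so few generations. Report transformants per viable cell relative to the parent, and confirm any defect by ectopic complementation. A defect confined to tuaH and rescued by it would implicate that gene, without showing that teichuronic acid itself is needed. Normal frequencies would mean that the genes are dispensable in this medium, where ample phosphate probably keeps teichuronic acid scarce.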